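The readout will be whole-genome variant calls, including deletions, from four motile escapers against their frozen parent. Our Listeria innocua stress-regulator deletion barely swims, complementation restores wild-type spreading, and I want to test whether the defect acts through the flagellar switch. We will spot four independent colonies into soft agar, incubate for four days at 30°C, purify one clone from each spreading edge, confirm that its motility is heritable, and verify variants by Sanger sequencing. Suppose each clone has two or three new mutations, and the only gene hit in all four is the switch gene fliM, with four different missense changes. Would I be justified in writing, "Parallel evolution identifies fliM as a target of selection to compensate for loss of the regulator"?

Four different missense changes can't be one variant inherited from the stock, so independence looks fine. Chance isn't a serious explanation either. With two or three mutations per clone among roughly 3,000 genes, you would hardly ever hit the same small gene four times. And complementation ties the original defect to the regulator. So I'd believe that fliM was under selection.

But selection for what? Suppressor logic works best when the only way to win is to overcome the defect, as when a dead mutant grows again. Here, anything that reaches the edge sooner wins, and even wild type has room to improve. Spreading through agar depends on how often cells reorient, which is just what switch mutations can alter. Suppose your deletion leaves cells with fewer flagella. A fliM change might help those few move cells through the gel, while giving wild type the same proportional boost. You would get heritable motility and four Sanger-confirmed alleles, with no special connection to the regulator.

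Could we just evolve wild type alongside? It would probably cover the plate early and experience different selection, so finding no fliM mutations wouldn't settle much. It's more direct to put the same allele into both backgrounds, which also separates it from the other new mutations. A similar proportional gain in both would suggest general adaptation to soft agar. Substantial rescue of the deletion, with little or no benefit in wild type, would support compensation, though that could still be a bypass of a defect outside the switch.

So I wouldn't write that sentence yet. Write, "Parallel evolution identifies fliM as a target of selection for soft-agar spreading in the deletion background," and rebuild one or two alleles in both backgrounds, comparing spreading rates before you claim compensation.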